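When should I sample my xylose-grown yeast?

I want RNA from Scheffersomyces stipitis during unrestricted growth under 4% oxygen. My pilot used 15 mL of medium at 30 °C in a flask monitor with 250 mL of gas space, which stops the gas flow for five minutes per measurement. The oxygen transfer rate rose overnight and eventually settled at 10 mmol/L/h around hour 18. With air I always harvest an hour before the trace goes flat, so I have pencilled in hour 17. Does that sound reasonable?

By hour 17 your cells may have been short of oxygen for hours. Your rule depends on the sharp corner you get with air. With such a lean feed, you should anticipate a long, rounded approach to the plateau.

The most useful thing you can do is replot the pilot as the natural logarithm of oxygen transfer rate (OTR) versus time. Draw a line through the early straight part after the lag, find where the data start to peel away, and harvest comfortably before that. The same line gives your growth rate, which would come out too low if you included the curved part.

One probable reason for the shape is that the gas above the liquid changes. OTR equals the transfer coefficient kLa times the gap between saturated and actual dissolved oxygen. Saturation follows headspace oxygen, which your yeast depletes more as it grows.

You can estimate the fraction lost during a stop as OTR × liquid volume × stop time × RT / (oxygen partial pressure × gas volume). Using moles, litres, hours, kelvin and bar, yours is 0.010 × 0.015 × (5/60) × 0.08314 × 303 / (0.04 × 0.25), or about 3%. That leaves out any downward drift between cycles, so examine the unprocessed oxygen readings too. A modest dip can still accompany a broad shoulder.

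Before paying for sequencing, try 8, 15 and 30 mL fills. Under transfer limitation, more liquid means earlier slowing and a lower ceiling. Each ceiling should be around 4/21 of that fill's capacity in air, or a little less. Add a flask with extra nitrogen source as well, and suspect nitrogen shortage only if that postpones the bend.

The evidence here is thin and comes from a methanotroph. The mechanism is unproven, and oxygen affinity could play a part, so let your own log plot set the harvest time.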